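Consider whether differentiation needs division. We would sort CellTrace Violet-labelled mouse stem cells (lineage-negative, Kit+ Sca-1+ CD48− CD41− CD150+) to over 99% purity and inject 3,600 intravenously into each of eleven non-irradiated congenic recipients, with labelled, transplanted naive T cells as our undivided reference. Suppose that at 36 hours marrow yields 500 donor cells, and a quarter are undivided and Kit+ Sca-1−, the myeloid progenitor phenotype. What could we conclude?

The observation amounts to about 125 undivided cells with a progenitor phenotype. The first alternative is that they were progenitors already, carried through the sort. At under 1% impurity, each mouse receives fewer than 36 contaminants, or fewer than about 400 across all eleven. If the 500 cells come from one mouse, contaminants cannot supply 125 undivided cells. If they are pooled, overall recovery is about 1.3%, predicting at most about five contaminants. Reaching 125 would require all the impurities to be progenitors and to be recovered roughly 25 times more efficiently than donor cells overall, without dividing. That is implausible.

The second possibility is that divided cells are being scored as undivided. T cells and stem cells differ in size and may take up somewhat different amounts of dye, and a twofold mismatch would hide one division. However, these stem cells are mostly quiescent and typically need roughly a day and a half or longer to complete a first division even when stimulated. In non-irradiated hosts at 36 hours, most should still be undivided. With matched labelling, the reference is reasonable, and any divided cells should form a peak at half the intensity of the brightest donor cells. Hidden division is unlikely to account for the whole population.

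The third issue is how much a loss of Sca-1 means. Host marrow in the same tube shows whether staining separates the populations properly, but a real change in surface phenotype does not by itself establish a loss of self-renewal or lineage potential.

The supported conclusion is that a substantial fraction of recovered stem cells acquired a myeloid progenitor phenotype within 36 hours without dividing, so division is not required for this phenotypic step after transplantation. The quarter applies to cells recovered from marrow. Claiming functional commitment would require sorting these cells for colony assays or secondary transplantation, alongside undivided donor cells that remained Sca-1+.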